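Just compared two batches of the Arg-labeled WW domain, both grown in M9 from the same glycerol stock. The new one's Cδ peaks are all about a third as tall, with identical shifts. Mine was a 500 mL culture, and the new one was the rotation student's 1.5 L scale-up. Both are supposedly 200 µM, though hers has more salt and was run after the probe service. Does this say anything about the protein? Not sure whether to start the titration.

The protein is probably fine, since identical shifts argue against a changed fold. My first suspect is lower labeling, if the same mass of arginine went into three times the volume. In ordinary E. coli, incorporation tends to stay low up to about 40 mg/L and climb steeply to a plateau around 80 to 120 mg/L, so even a modest cut can cost a lot of signal. Ask her how many milligrams went in, and when.

Before titrating, run a 1D proton spectrum of both samples back to back, retuning and calibrating pulses for each, then repeat the carbon correlation.

- If the methyls match but her Cδ peaks remain weak, it's incorporation. Confirm by intact mass, and regrow with your timing and dose per liter, using at least 80 mg/L of free arginine. That threshold may differ in your setup, so check a small culture first.
- If all her protein signals are weak, recheck A280. If that agrees, suspect salt, especially on a cryoprobe with a noticeably longer 90° pulse, and exchange her sample into your buffer.
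- If your old sample has also dropped, check the carbon pulses and decoupling, then ask the facility about the probe.

An underlabeled sample still works for a shift titration, provided the total protein concentration is right, but matching your signal-to-noise takes nine times the scans. I'd use your batch if there's enough. Match the buffers either way, since salt can change the affinity.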